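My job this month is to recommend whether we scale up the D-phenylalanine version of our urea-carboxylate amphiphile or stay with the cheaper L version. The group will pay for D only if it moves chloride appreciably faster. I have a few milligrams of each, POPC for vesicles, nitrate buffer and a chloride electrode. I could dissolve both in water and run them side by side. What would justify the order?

A tie at baseline wouldn't justify anything. Such phenylalanine salts show modest efflux out of DMSO, while plain-water stocks are said to give essentially none. I'll make both at 5 mM in DMSO and work upward from 10 mol% of lipid, subtracting equal-volume solvent blanks.

The picture varies by lab, so I'll also try L from DMSO, water and 95:5 water/ethanol, in triplicate on one batch. My recommendation will specify solvent and stock strength. I'll order D only if it clearly beats L from a solvent that gives measurable transport.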